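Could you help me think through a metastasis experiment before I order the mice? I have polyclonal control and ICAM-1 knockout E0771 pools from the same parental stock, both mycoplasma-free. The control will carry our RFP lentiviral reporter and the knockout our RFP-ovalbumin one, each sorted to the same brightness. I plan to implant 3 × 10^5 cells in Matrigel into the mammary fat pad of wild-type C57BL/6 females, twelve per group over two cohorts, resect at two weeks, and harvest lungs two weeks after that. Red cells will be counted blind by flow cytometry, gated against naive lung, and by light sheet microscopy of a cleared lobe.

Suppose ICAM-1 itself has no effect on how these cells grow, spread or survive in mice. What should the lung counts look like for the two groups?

Equal counts would be expected only if everything besides ICAM-1 affected both groups equally. RFP is foreign to C57BL/6 mice and could provoke immunity or impose a fitness cost. However, both lines carry it at matched brightness, so its effect should largely cancel. It may lower both counts, but is unlikely to separate them much.

Ovalbumin does not cancel, because only the knockout carries it. Its SIINFEKL peptide is presented efficiently on H-2Kb, and wild-type C57BL/6 mice mount a strong CD8 response within roughly one to two weeks. The primary tumour therefore immunises the mouse, and disseminated cells face that response for the remaining fortnight. Small lung deposits are vulnerable even when the primary keeps growing. Cells that escape by silencing the construct will probably lose RFP too, so both flow cytometry and light sheet imaging would miss them. This bias could easily match or exceed a real ICAM-1 effect, and would recur in both cohorts.

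Even with ICAM-1 irrelevant, the knockout group should have fewer red lung cells, plausibly severalfold fewer and possibly near the naive background, perhaps with smaller or rejected primaries. This would falsely suggest that ICAM-1 promotes metastasis. Before the mice are ordered, both pools should be given the same reporter, preferably RFP alone, and sorted to equal brightness. If an ovalbumin response is of interest, both pools should carry RFP-ovalbumin in a separate comparison. Only with matched constructs should the counts be similar.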